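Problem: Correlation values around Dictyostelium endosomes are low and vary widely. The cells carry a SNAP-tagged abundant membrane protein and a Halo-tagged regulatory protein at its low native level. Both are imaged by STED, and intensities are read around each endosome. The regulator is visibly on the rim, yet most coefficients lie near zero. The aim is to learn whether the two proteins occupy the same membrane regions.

Likely cause: The regulator is too sparse for a STED intensity profile. Partial labelling and few photons per spot leave scattered dots, enough to locate it but dominated by chance. This noise pulls r towards zero, so brighter cells may falsely appear better colocalised.

Remedy: Transfer HaloTag to the abundant marker, since it usually labels more densely than SNAP, and use STED with a permeable dye for that channel. Retag the regulator with GFP and image it confocally, before or interleaved with STED. Check alignment, outline each endosome from the marker, and calculate Pearson's r along the outline. Report the values with regulator intensity and circularly shifted controls, comparing endosomes of similar size.

Verification: Support for confocal GFP is observational, so test profile reproducibility in your weakest-expressing condition. Repeated frames reveal photon noise but miss incomplete labelling. Retain the regulator-Halo line for confirming location.

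Limits: Co-distribution is now measured at about 250 nm. A coefficient near zero on smaller or very dim endosomes does not show that the proteins are independent.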